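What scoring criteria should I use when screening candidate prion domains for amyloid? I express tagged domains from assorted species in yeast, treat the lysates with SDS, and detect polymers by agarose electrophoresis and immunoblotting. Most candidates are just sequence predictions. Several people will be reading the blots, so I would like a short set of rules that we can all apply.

Make the unit of scoring a pair of lanes. Divide each sample in SDS buffer, keep one portion at room temperature, and boil the other for roughly seven minutes. Once your known heat-sensitive amyloid has visibly collapsed, read the pairs like this:

- A smear that boiling removes suggests ordinary amyloid.
- A smear in both lanes suggests heat-resistant amyloid.
- A smear confined to the boiled lane also suggests heat-resistant amyloid, whether the other lane shows monomer, material in the well or nothing.
- Only monomer in both means none was detected in that strain under those conditions.
- No migrating protein in either means you should check expression, the clearing spin and transfer.

The textbook requirement for an unheated smear that melts to monomer would throw out the second and third groups. Unfamiliar amyloids can be too stable to dissolve fully, and some need heat just to get into the gel. How often is unknown, so pair every construct. Detergent resistance is not structural proof, so also look for thioflavin T staining and hexanediol resistance in cells.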